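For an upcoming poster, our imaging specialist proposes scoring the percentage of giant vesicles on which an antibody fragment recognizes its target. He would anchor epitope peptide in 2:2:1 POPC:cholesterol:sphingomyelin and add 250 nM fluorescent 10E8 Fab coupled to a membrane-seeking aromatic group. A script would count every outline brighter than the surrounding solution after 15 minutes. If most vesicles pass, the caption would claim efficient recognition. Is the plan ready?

The plan needs revision, because a vesicle can pass without any recognition. The aromatic conjugate binds bare giant vesicles of this composition even when they contain no epitope.

He should begin with a peptide-free batch, imaging conjugated and unmodified Fab at the planned dose and time. Membrane-to-background ratios near 1 for both would let him keep his lipids. If the conjugate reads higher, he should incorporate the polymer-carrying lipid DSPE-PEG2000 at 1–5 mol% and select the lowest amount that matches the unmodified protein. For this mixture, 3 mol% works and target binding is still seen.

Next, he should score coated vesicles carrying intact epitope, a nonbinding alanine mutant or nothing, with peptides at one per 250 lipids.

Bare-vesicle binding may or may not reflect behavior on cells. Before labeling it an artifact, he should image antigen-negative cells with both proteins at 250 nM, skipping the wash. Extra staining by the conjugate would mean the polymer masks real off-target binding.

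Approve the caption once only the intact epitope lights up coated vesicles.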